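How can you break something and see so little change? Consider a piece of the protein Alix, which fastens to a viral protein in two places. A mutation can undo one fastening, yet the standard binding test stays positive because the other holds. The mutation looks more innocent than it is.

Or consider malaria parasites treated with fosmidomycin, which shuts down their manufacture of certain vital lipids. Given human plasma, they import a replacement, and the drug looks weaker. Both measurements register an end result that has more than one source. Behavior can pose the same puzzle.

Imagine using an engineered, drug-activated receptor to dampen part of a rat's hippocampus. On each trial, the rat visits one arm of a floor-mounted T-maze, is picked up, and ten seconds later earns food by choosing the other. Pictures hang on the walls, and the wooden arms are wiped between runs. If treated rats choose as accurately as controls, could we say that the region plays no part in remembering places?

Choosing correctly is another end result with several sources, and a reserve can step in when the usual one falters. A rat that has lost track of where it went may still know that it has already walked on the rougher plank. Such clues survive wiping and probably serve as its second fastening, or its imported lipid. A normal score could therefore acquit a region that matters.

The better experiment includes trials on which the planks are untrustworthy. Use a four-armed maze with one arm closed, and between visits turn it unpredictably through a quarter or half circle, either way. Start the rat from the same place in the room, and reward it for going to the side of the room it hasn't just visited. This can expose a hidden deficit, though added difficulty may be part of the reason. Give at least four drug-free practice sessions with rotation, then test treated and control rats on both versions, with and without the drug.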